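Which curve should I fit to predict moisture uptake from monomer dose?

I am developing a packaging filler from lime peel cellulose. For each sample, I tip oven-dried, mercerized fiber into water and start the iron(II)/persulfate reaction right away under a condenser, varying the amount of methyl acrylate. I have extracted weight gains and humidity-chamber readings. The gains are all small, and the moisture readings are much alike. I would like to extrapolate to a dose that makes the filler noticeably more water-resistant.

Hold off on fitting, because your samples are barely grafted. Drying probably closed the fiber's pores, so the curve would say little about monomer dose. Remake the series after slowly stirring each 0.5 g portion in 100 mL of water for 24 hours at room temperature. React in that water, in a hood, with equimolar iron and persulfate. With your condenser, air is an unlikely culprit. Reswelling can raise grafting enormously, but the evidence is sparse, so include replicated unsoaked controls. Then plot moisture uptake against measured percent grafting.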